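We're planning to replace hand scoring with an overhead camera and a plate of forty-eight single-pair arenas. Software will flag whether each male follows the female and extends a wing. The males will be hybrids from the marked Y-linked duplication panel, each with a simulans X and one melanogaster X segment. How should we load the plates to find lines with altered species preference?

These males can change preference without ever courting a melanogaster female, and no camera can detect courtship that doesn't occur. Load pilot plates with melanogaster LHM, simulans and LHM × simulans Lhr F1 females, one per arena. If LHM draws almost no courtship and F1 draws some, divide every line's arenas between F1 and simulans. Carriers tend to court less than segment-free males anyway, so have the software compare each line's two courting fractions with each other. Follow up lines that favor F1 after correction for multiple tests.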